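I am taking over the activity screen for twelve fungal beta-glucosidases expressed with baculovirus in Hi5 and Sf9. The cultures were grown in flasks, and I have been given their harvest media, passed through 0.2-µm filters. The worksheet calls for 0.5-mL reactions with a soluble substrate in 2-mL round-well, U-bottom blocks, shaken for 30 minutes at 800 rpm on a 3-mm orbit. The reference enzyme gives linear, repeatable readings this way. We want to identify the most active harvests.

The usual move is to keep the speed that has always worked, and its weakness is that a setting proven on one material may fail with another. In these very blocks, shaking that grows healthy Sf9 can leave Hi5 and swollen, infected Sf9 lying on the bottom. If I were amplifying virus or expressing protein in them, I would go to about 1,200 rpm and check suspension with those larger cells.

My samples have been through 0.2-µm filters, however. The cells did their work in flasks and are now gone. All I am mixing is dissolved enzyme with dissolved substrate, and neither will sediment. The reference enzyme is a fair stand-in for that, so 800 rpm stays.

I will follow the worksheet, with triplicate reactions, a substrate blank, medium controls and the reference enzyme on each block. Any harvest that reads beyond the linear range gets diluted and repeated. After subtracting background and correcting for dilution, I can rank the harvests by activity per milliliter and send the list to the group.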